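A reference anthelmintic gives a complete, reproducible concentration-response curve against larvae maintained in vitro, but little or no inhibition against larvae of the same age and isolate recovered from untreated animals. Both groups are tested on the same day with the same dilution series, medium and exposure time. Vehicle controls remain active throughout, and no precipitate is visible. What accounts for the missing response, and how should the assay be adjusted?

Most likely, the animal-derived larvae are less susceptible because they have developed normally, whereas culture can leave larvae motile but stunted and unusually sensitive. A series centred on the cultured IC50 can then miss their curve entirely. In heartworm L4 the gap can be a hundredfold or more, though frailty is not a proven cause and the shift needs measuring for each drug and species. The cultured curve shows that the drug is working, and inherited resistance is unlikely within one isolate.

I would first extend the series to 300 to 1,000 times the cultured IC50, as solubility in complete medium allows. Put most doses at the high end, keeping one near the cultured IC50, and read at 24, 48, 72 and 120 hours. Keep DMSO constant at 0.5% or less, and include vehicle and heat-killed controls for each source.

The same experiment can separate the main explanations, likeliest first:

- The larvae need more exposure. A curve appearing later or at higher concentrations supports this, so set the range and duration separately for each source. Compare length and moulting to confirm the developmental difference. If they have reached a different stage, try an earlier recovery.
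- Extra biomass or host material is reducing the available drug. Wash three times, remove adherent tissue, and compare your usual loading with a quarter as many larvae per well. If inhibition returns, standardise biomass per volume and renew the drug daily.
- The readout is hiding an effect. Vigorous larvae can saturate a motility score, and host cells contribute to ATP or dye signals. Check by microscopy, and reduce the loading or use video tracking if the two disagree.

To check for depletion directly, transfer spent drug medium onto cultured larvae, alongside spent vehicle medium and drug incubated without worms. Retained potency points to the recovered larvae themselves. Testing after 24 to 48 hours in culture also shows whether their tolerance is temporary.

If the curve stays flat, use a reference drug from another class and an endpoint such as moulting or recovery after washout. Report the IC50 as above the highest soluble concentration tested, which does not itself mean the drug will fail in animals. Confirm any screening hits in animal-derived larvae.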